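A spore biologist naturally assumes that an extract's absorbance at 270 nm measures dipicolinic acid, since spores are normally rich in it. However, other, unidentified compounds absorb there as well. Read against buffer, a mutant nearly devoid of the acid can pass for wild type.

A materials scientist may equally assume that fluorescence tracks only crosslinks in a gel of silk and tissue matrix. But the matrix has a glow that drops when peroxidase and peroxide are added, possibly from oxidation, so crosslinking is underestimated. Both workers have taken a property of one ingredient to describe a whole mixture.

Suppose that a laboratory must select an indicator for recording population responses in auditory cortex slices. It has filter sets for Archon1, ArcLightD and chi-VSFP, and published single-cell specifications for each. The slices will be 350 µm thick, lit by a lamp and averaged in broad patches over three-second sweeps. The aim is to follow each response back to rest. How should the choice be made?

The specifications again describe one ingredient, while the camera sees a mixture, in which a weak target is easily dominated by its companions. A lamp excites Archon1 poorly, so tissue fluorescence may loom large, like the spores' unknown absorbers, and may decline, like the matrix. Choosing on specifications could therefore deliver the steepest baseline and falsely quick recoveries.

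Photostability in laser-lit cells does not predict drift in lamp-lit tissue. As starting expectations, Archon1 recordings are the dimmest and lose 4–5% in three seconds, ArcLightD about 2%, and chi-VSFP about 1%. These figures rest on little evidence, and fading autofluorescence is only the probable explanation.

Choose from recordings on the actual rig. For each candidate, measure resting brightness and unfiltered percentage loss in unstimulated three-second sweeps, and image unlabelled slices through its filters. Assess response size separately, since Archon1 can lead on that too. Prefer the indicator whose response most clearly exceeds the residual after drift subtraction.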